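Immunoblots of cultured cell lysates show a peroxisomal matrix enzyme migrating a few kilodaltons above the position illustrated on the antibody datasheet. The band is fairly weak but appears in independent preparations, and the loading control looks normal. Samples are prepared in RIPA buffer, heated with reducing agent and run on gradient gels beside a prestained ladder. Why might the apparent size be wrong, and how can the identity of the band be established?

Most likely the difference comes from the ladder or gel, since prestained markers can shift several kilodaltons between buffer systems. Alternatives are a cross-reacting band, an isoform or an uncleaved precursor.

- Run a positive lysate, ideally the datasheet's, beside yours with an unstained ladder. Comigration points to calibration.
- Test knockout or siRNA-treated cells, which is the decisive check. A band that persists despite confirmed depletion is nonspecific, so change antibody. Failing that, try an antibody against another epitope, or immunoprecipitation and mass spectrometry.
- If the enzyme is ACAA1, PHYH or AGPS, its targeting presequence is normally removed after import, so a larger band could mean poor import or processing. Check by co-staining with PEX14.

Also check whether the datasheet used another species or a recombinant fragment.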